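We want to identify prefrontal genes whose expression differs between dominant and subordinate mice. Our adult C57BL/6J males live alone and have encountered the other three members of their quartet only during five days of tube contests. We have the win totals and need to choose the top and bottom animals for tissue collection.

An expression contrast depends on its labels, so consider how those arose. If contests were coin flips, somebody would still finish first. Separately caged strangers often keep reversing outcomes for a week, probably because they have had no territorial interaction. Sequencing today's extremes could therefore compare largely arbitrary groups.

It follows that relationships must be established before collection. Using age- and weight-matched males, stage two encounters per pair, one in each home cage, lasting 30 to 60 minutes under dim red light. Because submission is relative to an opponent, calculate A/(A+B) from their durations of fleeing, avoiding, curling up and fending. High values predict low rank, while attacks and weight are poor guides.

Then run at least seven days of tube testing, with two oppositely ordered round robins daily. Chance repeats a winner half the time, so require repeatability beyond coin-flip simulations and four round robins with unchanged ranks. Inspect the bottom animal especially, since he may be less steady than the top. Laboratories report mixed results with this approach, so verify every quartet before taking tissue.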